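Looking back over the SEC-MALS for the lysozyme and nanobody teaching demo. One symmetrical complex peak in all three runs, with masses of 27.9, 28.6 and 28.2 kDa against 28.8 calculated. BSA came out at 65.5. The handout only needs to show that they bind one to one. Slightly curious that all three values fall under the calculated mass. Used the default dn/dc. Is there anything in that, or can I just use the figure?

You can use the figure. Your mean of 28.2 kDa is only 2% below the calculated mass, comfortably within the roughly 5% accuracy expected of SEC-MALS. It clearly supports one to one binding, since either protein alone would be around 14 kDa and a two to one complex around 43 kDa.

Three slightly low values aren't surprising, because the runs share the same calibration and assumed dn/dc. Your BSA is also about 1.4% below its expected 66.4 kDa, which fits a small common offset. There's nothing to correct or repeat.

For the caption, you could write: "The complex has a measured mass of 28.2 ± 0.4 kDa (mean ± SD, three runs), consistent with the 28.8 kDa calculated for one nanobody bound to one lysozyme."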